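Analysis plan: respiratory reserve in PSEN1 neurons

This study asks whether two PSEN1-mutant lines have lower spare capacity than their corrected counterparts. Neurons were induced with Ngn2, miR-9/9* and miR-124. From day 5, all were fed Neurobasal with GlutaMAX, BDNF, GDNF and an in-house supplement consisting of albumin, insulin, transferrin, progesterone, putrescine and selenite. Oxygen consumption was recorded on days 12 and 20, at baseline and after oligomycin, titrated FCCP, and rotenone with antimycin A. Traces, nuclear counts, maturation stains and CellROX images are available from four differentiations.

A respiratory deficit in presenilin-mutant neurons can be hidden when they are maintained in complete B-27, probably by its vitamin E, glutathione, catalase and superoxide dismutase. Such cultures call for B-27 minus antioxidants from day 5. Our supplement contains none of those four ingredients, so that source of masking is absent. Sampling also covers both day 12, when a deficit can emerge with the microRNAs, and day 20, which Ngn2 alone may require. We will therefore analyze the existing plates in the ordinary way, with no new culture condition.

1. With genotype labels hidden, we will correct for background wells and exclude wells with failed injections or detached cells, recording each exclusion.

2. The rate after rotenone and antimycin A will define non-mitochondrial consumption. Removing it from the last baseline rate gives basal respiration, and removing it from the FCCP rate gives maximal respiration.

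3. The primary outcome will be spare capacity, calculated as maximal over basal respiration. Both components will also be reported per nucleus, to show which drives any change.

4. Wells will be averaged within each line, day and differentiation. Each mutant will be compared with its corrected partner, paired by differentiation, and differences will be given with 95% confidence intervals for both days.

5. Nuclear counts and maturation stains will be examined for unequal survival or development, either of which could imitate a metabolic phenotype.

6. The share of CellROX-positive neurons, scored with one threshold per batch, will provide supporting evidence of oxidative stress.

Laboratories disagree about this phenotype, so the analyst should check that its direction holds across batches and both pairs. A lower ratio will be reported as reduced reserve in this medium. Similar ratios will be reported as no detectable difference, within the limits of the intervals.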